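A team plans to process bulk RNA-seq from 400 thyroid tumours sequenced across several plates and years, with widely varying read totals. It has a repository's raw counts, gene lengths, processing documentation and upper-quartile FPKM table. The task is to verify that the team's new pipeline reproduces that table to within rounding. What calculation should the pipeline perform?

Longer transcripts yield more fragments, and deeper sequencing yields more reads overall. The conventional model therefore takes a count C to be proportional to abundance, gene length ℓ and a sample scale factor. Using the sample's upper-quartile count U as that factor and solving for abundance gives

FPKM-UQ = K × C / (ℓ × U),

where K is the multiplier specified by the repository.

Many genes in tumours break the assumed proportionality with library size. That matters when co-expression is interpreted in cohorts pooled across periods of very different depth, where scaled values give false and missed correlations and RUV-III with pseudo-replicates is the default correction. Here, however, the goal is numerical agreement with an existing table. Any trends in that table belong in the reproduction, and removing them would create a mismatch.

Use the repository's annotation, gene lengths and multiplier. Calculate U from the same gene set, with the same treatment of zeros and the same quantile rule. Apply the formula with no further correction, compare every entry, and accept the pipeline when only rounding differences remain.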